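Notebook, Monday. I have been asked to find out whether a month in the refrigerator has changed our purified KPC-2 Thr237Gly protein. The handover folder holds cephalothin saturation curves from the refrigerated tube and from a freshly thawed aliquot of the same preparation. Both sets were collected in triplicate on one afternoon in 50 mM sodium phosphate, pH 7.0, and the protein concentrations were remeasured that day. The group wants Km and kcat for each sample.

My first question is whether these curves can give me a trustworthy Km. With wild-type KPC-2, I would hesitate, because phosphate inhibits it competitively with a Ki around 7 mM. At 50 mM, I would expect a severalfold inflated Km hidden inside a perfectly good hyperbola, and I would remeasure in dilute HEPES with NaCl.

Both of these tubes hold Thr237Gly, though. Residue 237 belongs to the carboxylate-binding pocket where phosphate probably sits, and this particular replacement removes the inhibition. I would not assume that of another substitution, but it settles the matter for this protein. I can use the existing data without changing buffer or applying a correction.

I will fit each set to v = Vmax[S]/(Km + [S]), inspect the residuals and divide Vmax by the protein concentration. Then I will compare the constants and their uncertainties. A lower apparent kcat with the same Km would suggest that some refrigerated protein has become inactive. My summary will give both sets of values and the assay conditions.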